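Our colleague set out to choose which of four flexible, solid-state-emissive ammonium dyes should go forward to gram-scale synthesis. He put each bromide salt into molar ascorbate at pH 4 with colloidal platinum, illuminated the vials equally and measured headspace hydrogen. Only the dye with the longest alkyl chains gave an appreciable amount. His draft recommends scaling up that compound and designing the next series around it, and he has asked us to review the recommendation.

The ranking may reflect only which dye stayed aggregated. Despite its ionic strength, molar ascorbate can dissolve these cations and switch off their photocatalysis, and bromide assembles them poorly. Before choosing, he should titrate each dye with sodium iodide in that medium until fluorescence yield plateaus, confirm particles microscopically and remeasure hydrogen. Around 25 mM is a starting point, although it comes from one dye family. Platinum still works with iodide present. All four suspensions should be formed quickly without heating, because annealing can reduce activity roughly tenfold and scramble the order again.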